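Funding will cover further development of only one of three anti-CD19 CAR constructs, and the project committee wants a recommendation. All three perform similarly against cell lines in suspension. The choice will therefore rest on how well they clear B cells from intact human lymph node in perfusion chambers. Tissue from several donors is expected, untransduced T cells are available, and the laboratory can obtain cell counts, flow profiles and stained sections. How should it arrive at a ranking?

Most people would mount the tissue between collagen sponges and choose the construct that leaves the fewest B cells. Consider, however, how that count arises, ignoring cell division:

Live B cells remaining = starting B cells − washout − background death − CAR killing.

Only the last term should decide the ranking. Sponges make both other losses large, leaving fewer targets and a less dependable comparison. Those losses must first be reduced, which embedding in 0.5% agarose does, and then accounted for with a control.

Embedding would be useless if it also abolished killing, as pore size suggests it might. Yet circulating CAR T cells do reach the tissue, sparsely, and deplete B cells within about two days. The procedure follows from these facts.

1. Cut four 3 mm cubes per chamber. Use matched fresh pieces to measure total cells N per four cubes, B cell fraction f, and viability.
2. Cover each set with 300 µL of 0.5% agarose at 40 °C and allow it to solidify. Use no sponges.
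3. Fit the gel between the adaptors and supply 10 mL of medium. Cycle 3 mL in and out at 1 mL/min, waiting five seconds between strokes.
4. At 24 hours, add N × f CFSE-labeled T cells to the medium. Give each construct, and the untransduced control, its own chamber for every donor.
5. Harvest 48 hours later. Dissociate two cubes for counting and B cell staining with Annexin V/DAPI. Section two to distinguish entry from surface attachment.
6. Check control viability against fresh tissue. Calculate retention as tissue cells ÷ (tissue cells + medium cells), scaling to all four cubes and excluding labeled cells.
7. Within each donor, calculate depletion as 1 − (live B cells with CAR ÷ live B cells with untransduced cells).

Rank by depletion, since better infiltration need not mean better killing, and treat differences within replicate scatter as ties. The supporting evidence is slim, so verify the mount's benefit in a pilot. Tell the committee that this assay has not been shown to predict patient outcomes.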